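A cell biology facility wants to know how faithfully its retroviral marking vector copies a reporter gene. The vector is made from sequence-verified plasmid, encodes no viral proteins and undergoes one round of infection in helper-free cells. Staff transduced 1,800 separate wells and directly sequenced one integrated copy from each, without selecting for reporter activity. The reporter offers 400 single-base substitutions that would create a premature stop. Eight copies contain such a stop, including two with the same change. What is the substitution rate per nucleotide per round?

Begin with how a sequence comes to contain a stop. Either the change arose in the latest round of copying, or it was inherited. In a spreading infection, defective genomes can persist, probably helped by intact genomes in the same cell, so identical stops within a host usually count as one event. This vector gets only one round, and each sequence represents a separate transduction. No sampled copy descends from an earlier infection, so the ordinary count of eight applies.

1. Establish that one rate can describe the targets. Look for excess guanine-to-adenine changes at tryptophan codons in contexts preferred by APOBEC3 enzymes. If editing is present, its target sites need their own numerator and denominator. The arithmetic below assumes that it is absent.

2. Let μ be the probability of substitution per nucleotide per round. A base has three alternatives, so if they are equally likely, any specified change has probability μ/3.

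3. Add up the opportunities. Every sequenced copy offers 400, whether or not it matches another copy, giving T = 1,800 × 400 = 720,000.

4. Multiply opportunities by probability. The expected number of stops is Tμ/3, and equating this with the observed count N gives μ = 3N/T.

5. Insert N = 8. The estimate is 24/720,000, or about 3.3 × 10⁻⁵ per nucleotide per round.

6. Attach the uncertainty. Rare independent events follow a Poisson distribution, whose exact 95% limits for eight events are 3.45 and 15.76. Multiplying by 3/T gives about 1.4 × 10⁻⁵ to 6.6 × 10⁻⁵.

7. Consider the matching pair. With n copies and R possible stop changes each, the expected number of chance pairs is R × n(n−1)/2 × (μ/3)², here about 0.08. Unequal rates among sites raise that figure, so a coincidence is credible.

Report the estimate from all eight stops. Merging the pair would discard a real mutation.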